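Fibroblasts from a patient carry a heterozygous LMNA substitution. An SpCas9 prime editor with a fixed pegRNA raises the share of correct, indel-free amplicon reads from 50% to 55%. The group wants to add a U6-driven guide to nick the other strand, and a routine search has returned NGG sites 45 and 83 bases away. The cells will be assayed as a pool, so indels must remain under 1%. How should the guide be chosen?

Simply picking the better of these two would treat extra indels as the unavoidable price of a second nick. Their origin shows why they need not be.

The editor nicks one strand and writes the correction there. Nicking the other encourages repair to copy that correction. If both nicks are open together, however, the DNA can break and acquire indels. Both listed guides allow this because they recognize unedited DNA.

It follows that the second target should appear only after editing. Such a guide, termed PE3b, needs the edit to change its protospacer or create its PAM. Few positions qualify, and often none has NGG. Admitting NAG, which SpCas9 recognizes weakly, about doubles the possibilities. This gives the procedure.

1. Construct the mutant and corrected sequences. Search the corrected one, opposite the pegRNA protospacer, for 20 bases followed by NGG or NAG, without a minimum nick distance.
2. Test PE3b hits of both classes first. Discrimination is strongest with a new PAM or an edit within about ten bases of it, while NAG becoming NGG is only partly selective. At similar selectivity, prefer NGG.
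3. Use remaining capacity for NGG guides about 40–100 bases away on either side, including the original two.
4. If a spacer has G second but not first, consider shortening it to 19 bases for U6, an extrapolation from pegRNAs.
5. Sequence replicates, including untreated and pegRNA-only cells. If the untreated fraction of correct, indel-free reads is b, correcting a share c of the remainder gives t = b + c(1 − b). Hence c = (t − b)/(1 − b), which is 10% for this pegRNA alone.
6. Require correction above that control and indels below 1%, then maximize correction divided by indels. Without a qualifying guide, leave out the nick.

The required gain is essential because NAG nicking rests on slight evidence and an inactive guide adds no indels either. The reasoning does not establish NAG for pegRNAs or other Cas9 variants.

If correction stays clean but low, try non-nicking guides with 14–15-base spacers, about 30–60 bases from the pegRNA on either strand, and recheck indels.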